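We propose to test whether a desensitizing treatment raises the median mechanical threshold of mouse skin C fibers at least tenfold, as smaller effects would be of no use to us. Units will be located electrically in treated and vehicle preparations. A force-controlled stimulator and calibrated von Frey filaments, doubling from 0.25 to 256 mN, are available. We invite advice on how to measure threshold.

Reviewer's comment: One might fear overlooking fibers made insensitive to touch, but the electrical search finds them regardless.

The remaining issue is whether a stepped scale is fine enough. Such scales can swallow changes smaller than their spacing, which is why equal filament medians alongside reduced firing cannot prove that threshold is spared. For that to mislead, however, the change of interest must fit within about one step. A tenfold rise spans more than three doublings, so rounding cannot put the two medians on the same filament.

Ordinary von Frey testing will serve. Apply the filaments in ascending order to the most sensitive spot, record the weakest that reliably evokes spikes, rank unresponsive units above the strongest, and compare the group medians.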